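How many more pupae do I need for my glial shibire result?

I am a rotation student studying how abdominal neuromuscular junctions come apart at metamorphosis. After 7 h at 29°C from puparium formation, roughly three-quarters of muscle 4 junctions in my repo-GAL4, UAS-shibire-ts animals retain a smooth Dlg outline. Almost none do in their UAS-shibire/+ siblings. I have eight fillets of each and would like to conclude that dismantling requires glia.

Spend your next dissections on repo-GAL4/+ animals. Under your conditions, that driver can leave half to two-thirds or so of junctions intact with no shibire present, while UAS-only animals look almost normal. Your three-quarters could be entirely background, and enlarging your two groups would never reveal it.

Start three crosses on one day: repo-GAL4 to UAS-shibire, and each of those stocks to your background strain. Keep them at 18°C, move white prepupae to 29°C together, and fix at 7 h. On muscle 4 in A3, count junctions where Dlg surrounds the boutons continuously and shows no filopodia.

The number to report is the experimental proportion minus whichever control proportion is higher. Its confidence interval should treat junctions from one fillet as a cluster.

Evidence for this driver effect is limited and stocks differ, so use your own baseline. If it is near zero, you can stop worrying about this. If it is high, there is little room left to detect anything at any sample size. Backcross the stock or try Gliotactin-GAL4, testing that by itself too.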